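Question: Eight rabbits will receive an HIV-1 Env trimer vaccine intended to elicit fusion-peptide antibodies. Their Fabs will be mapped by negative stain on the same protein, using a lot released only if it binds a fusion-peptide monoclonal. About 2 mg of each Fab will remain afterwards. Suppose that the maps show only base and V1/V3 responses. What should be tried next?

Model answer: A probe with a damaged epitope is the obvious suspect, but the release test excludes that.

What remains is that all the antibodies in each sample were assayed together against one antigen. A minor population can go unrecorded in those circumstances, probably because major ones outcompete it. Strain-specific V1/V3 Fabs could be the major population here, and fusion-peptide Fabs the minor one, so a vaccine that elicited the intended response might be abandoned.

The next step is to remap the leftover Fabs on a heterologous trimer, which can disclose gp41 responses that the matched one misses. It should be stable and native-like, share the fusion peptide, and bind the sera in ELISA. Roughly 85% amino acid similarity is a reasonable start, though the optimum is unknown. For all eight rabbits, incubate 15 µg with 0.5–1 mg Fab overnight and purify by size exclusion. Count sites found on either trimer, and test remaining negatives by competition assay.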